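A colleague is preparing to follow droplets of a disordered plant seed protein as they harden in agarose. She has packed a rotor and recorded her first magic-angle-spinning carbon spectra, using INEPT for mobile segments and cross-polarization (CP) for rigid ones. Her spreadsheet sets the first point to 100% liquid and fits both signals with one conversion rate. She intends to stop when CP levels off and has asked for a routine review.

The shared rate needs to go. Over weeks, INEPT can rise and sharpen despite accumulated solid, probably because the remaining liquid protein tumbles faster and loses less signal during transfer. Her spreadsheet would treat that as noise or dissolving solid.

She should give each signal its own curve, allowing INEPT a shallow dip and then a climb. Solid can form within hours, so her first point may already contain some. She should repeat both spectra through two days, fit their slopes separately, and continue for weeks beyond the CP plateau, when INEPT may still be growing. Differences of about 10% between sessions are within uncertainty.

If INEPT grows, she should measure proton and carbon transverse relaxation times and divide its area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. A gain that disappears needs no extra liquid to explain it. Supernatant gels and microscopy on parallel samples will check for proteolysis and dissolution.

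Results differ among laboratories, so her own integrals and linewidths must decide whether this protein follows the pattern.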